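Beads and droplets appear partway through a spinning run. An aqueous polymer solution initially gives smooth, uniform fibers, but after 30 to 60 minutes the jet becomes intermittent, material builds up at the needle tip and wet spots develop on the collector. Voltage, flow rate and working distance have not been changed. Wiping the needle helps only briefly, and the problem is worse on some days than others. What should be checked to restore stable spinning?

The likeliest cause is solution drying at the needle tip, with changing humidity explaining the bad days. Wiping leaves the deposit inside the bore, so the trouble soon returns. When it next happens, switch off, discharge and fit a fresh needle. Another good half hour points strongly to tip drying.

Log humidity inside the enclosure throughout a run, aiming for roughly 35 to 50%. If it is low and the buildup is skinned over, humidify slightly, shield the tip from drafts and try a wider needle. If humidity climbs and the drop stays liquid, evaporated water is accumulating, so purge gently with dry air.

A growing liquid drop at steady humidity means the feed is outrunning the jet, sometimes because the thickening mat insulates the collector. Reduce flow by about 20% or add 1 to 2 kV, and check the ground connection. Recovery with fresh foil implicates the mat.

If none of that helps, look for syringe bubbles, a sticking plunger or gel particles, and use fresh, filtered, degassed solution. Meanwhile, changing needles every 20 minutes, with the collector covered during restarts, should protect your mats.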